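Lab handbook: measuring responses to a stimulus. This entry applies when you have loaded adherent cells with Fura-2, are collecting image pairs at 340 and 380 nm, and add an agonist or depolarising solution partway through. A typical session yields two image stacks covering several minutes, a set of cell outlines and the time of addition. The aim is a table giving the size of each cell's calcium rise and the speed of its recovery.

Taking a ratio does not guarantee that fading cancels. If the channels decay at different rates, the resting ratio follows exp[−(k340 − k380)t], and subtracting a fixed value leaves that trend in your results. Steps 3 and 4 matter most.

1. Collect a long, quiet baseline without changing the illumination. Aim for about 50 frames, because short or spontaneously active baselines extrapolate badly.

2. Align the stacks, subtract background and form ratios. Average across the area covered by cells, since single cells give noisy estimates of drift.

3. Fit D(t) = a·exp(−bt) to that average using only frames before the addition. Leave the sign of b free, as drift can run either way. Never pin the curve to the closing frames, where lingering calcium would be mistaken for drift and removed.

4. Project D over the full recording and calculate Rc(t) = R(t)·D(0)/D(t) for every cell. This undoes a multiplicative change while keeping ratio units. Otherwise, falling drift shrinks peaks and speeds apparent recovery, and rising drift does the reverse. Omit the correction if the total projected change is trivial beside your weakest response.

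5. Subtract each cell's mean corrected baseline, excluding points beyond two standard deviations so that stray frames do not set the zero.

6. Record the peak A and its time tp, then fit A·exp[−(t − tp)/τ] to the decline. Tabulate A, τ, the rate constant 1/τ and the initial recovery rate A/τ. Review the residuals because the model is approximate. An offset can represent a plateau but does not remove drift.

7. Confirm that corrected baselines are flat and nonresponders remain flat to the end, as this tests the projection.

8. Recalculate with b at its uncertainty limits to see how firm A and τ are. Flag slow decays in faint or barely responding cells, where noise can dominate.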